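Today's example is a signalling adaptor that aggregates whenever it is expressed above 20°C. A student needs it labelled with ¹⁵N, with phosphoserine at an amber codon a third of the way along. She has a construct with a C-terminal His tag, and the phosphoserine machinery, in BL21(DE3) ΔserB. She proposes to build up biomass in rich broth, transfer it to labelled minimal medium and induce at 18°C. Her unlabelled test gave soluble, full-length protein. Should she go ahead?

Ask what happens when a ribosome reaches that amber codon and phosphoserine doesn't arrive. In a strain without release factor 1, such as a B95 derivative, a near-cognate tRNA supplies some other amino acid. Dense labelling cultures can then make mostly unphosphorylated protein of the right length, and you would switch to low-density growth in complete labelled medium with warm expression.

But look at her host. BL21(DE3) ΔserB still has release factor 1. A failure there mostly ends the chain, and the fragment never acquires the C-terminal tag. So yes, she should go ahead. Buying complete labelled medium would raise her costs, and warming the culture would aggregate her protein.

Here is the procedure. First, she grows fresh cotransformants to high density in rich, non-inducing medium, keeping selection for both plasmids. Second, she pellets the cells gently and resuspends them in minimal medium containing ¹⁵N ammonium chloride. Remember that ΔserB cells need serine, so she includes a source compatible with her labelling. Third, she lets the cells recover, cools them to 18°C, adds IPTG and expresses overnight. Fourth, she purifies on nickel resin, where the untagged fragments should wash through, and confirms on an ordinary gel that they have gone.

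Finally, she does the checks that any phosphoprotein deserves. She runs a Phos-tag gel with an unphosphorylated control and takes the shifted band as a share of shifted plus unshifted. She also measures the mass, allowing for the isotope. A species 80 Da light would suggest that phosphate was removed after incorporation, which can happen in this host too.

Truncation will cost her some yield, so she should size the culture from the amount of purified full-length protein in her test. With that allowance, the economical protocol suits her protein well.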